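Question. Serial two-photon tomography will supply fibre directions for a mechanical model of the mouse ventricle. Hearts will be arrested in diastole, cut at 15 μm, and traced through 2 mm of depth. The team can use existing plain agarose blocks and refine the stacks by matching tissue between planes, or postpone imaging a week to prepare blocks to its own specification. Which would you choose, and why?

Model answer. Contraction state affects fibre angles, but arresting every heart in diastole controls for that.

The difficulty is that the first option uses the object being measured as its own alignment standard. A feature that shifts from one image to the next may be oblique, or the whole image may have moved. Matching cannot tell which, and any consistent error is carried forward through the series.

Here the features are muscle fibres, many of which really are oblique. Tissue registration may straighten them artificially. Omitting it is no guarantee either, since raw planes can drift by up to a few hundred microns overall while looking well aligned locally. The movement can lie mostly on one axis, probably because the blade always travels the same way. At 2 μm per section, a fibre running straight down acquires almost 8° of tilt, which the model would treat as cardiac architecture. The actual rate must be measured on this instrument.

The team should prepare new blocks, with 90 μm fluorescent agarose beads around each heart, sufficient for a few hundred per plane. Each sphere crosses about six sections with an unchanging lateral centre. For every bead shared by two planes, take the difference in its fitted centres minus the difference in the unknown plane offsets. Square these residuals, divide each by the sum of the two centre variances, and minimise the total, holding one offset at zero. Do this for x and y, and subtract the offsets before tracing fibres.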